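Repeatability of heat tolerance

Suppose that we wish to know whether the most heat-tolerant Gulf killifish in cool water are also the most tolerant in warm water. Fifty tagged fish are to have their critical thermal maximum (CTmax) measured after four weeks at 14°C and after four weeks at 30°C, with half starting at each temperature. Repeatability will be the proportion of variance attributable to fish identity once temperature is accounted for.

In the related mummichog, warm-first testing leaves cold CTmax about 1°C higher a month later, without detectably changing warm values. Such a shift would reshuffle cold ranks and distort repeatability despite balanced orders. Gulf killifish may share it, so check beforehand. Keep about 15 cold, put 15 matched fish through the warm phase, trial and cold month, and test both groups cold together. Unless the gap's confidence interval excludes a consequential difference, try measuring all fifty cold first, after about eight cold weeks, alongside constant-temperature controls.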